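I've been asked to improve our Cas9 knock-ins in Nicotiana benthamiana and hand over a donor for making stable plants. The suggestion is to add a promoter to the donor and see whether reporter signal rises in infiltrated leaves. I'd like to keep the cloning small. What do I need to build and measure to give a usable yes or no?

My first instinct is one donor with U6 and one without, but that leaves the answer hanging on where I happen to put it. In infiltrated N. benthamiana leaves, U6 at the right end raises knock-in signal about fourfold, and at the left end it gives no detectable gain. I could reject a good promoter to save one construct. The contrast is established at NbPGK, so for other targets I'll favor the right end and still include both.

First I'll build three donors: promoterless, U6 forward at the left end, and U6 reversed at the right end. Each gets 1-kb arms, an in-frame, intron-containing GUS reporter and two flanking guide sites for release. Any guide sites within the arms need synonymous changes.

All three go into the same Cas9 and guide vector, so that only the donor differs. For a new locus I also need nuclease-free versions, because unintegrated donor might give signal.

I'll resuspend Agrobacterium to OD600 0.8 in 10 mM MgCl2, 10 mM MES and 150 µM acetosyringone, pH 5.6. After 3 hours at room temperature, I'll infiltrate four- to six-week-old plants. Two days later I'll pool three leaves per plant, measure GUS, subtract the nuclease-free readings and normalize to the promoterless donor. I want three independent experiments.

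Do I need the mechanism first? Transcription may open the donor duplex, or the extra sequence may protect the arm. Comparing both ends works either way. If neither helps, vCas9 or donor tethering is next to try.

I expect the right end to win. For the best stable yield I'll then flank that donor with piggyBac terminal repeats and fuse integration-defective piggyBac (R372A/K375A/D450N) to the C-terminus of vCas9. At roughly one knock-in per ten regenerants, I'll plan on forty plants and sequence both junctions in the candidates.

Today's job is to order the three donors.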